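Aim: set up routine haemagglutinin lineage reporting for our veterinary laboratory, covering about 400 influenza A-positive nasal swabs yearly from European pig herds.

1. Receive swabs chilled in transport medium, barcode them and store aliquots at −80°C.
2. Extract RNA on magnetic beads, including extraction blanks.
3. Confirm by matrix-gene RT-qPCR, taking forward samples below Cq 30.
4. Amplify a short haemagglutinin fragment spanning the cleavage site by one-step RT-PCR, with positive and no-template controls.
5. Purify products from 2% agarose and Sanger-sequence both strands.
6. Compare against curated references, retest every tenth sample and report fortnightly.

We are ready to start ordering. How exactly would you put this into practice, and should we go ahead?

What this assay has to separate is avian-like H1, human-like H1, pandemic H1 and H3, the main haemagglutinin groups in European pigs. The cleavage site itself says little here, since these viruses normally all have a monobasic site, so the information must come from the flanking sequence. The major lineages are divergent enough that roughly 150 to 200 readable bases should usually distinguish them. Finer clades are another matter, because many of their defining differences lie elsewhere in HA1, and a close database match could give false precision.

That same divergence makes me wonder about the primers, which are not specified. A set designed around avian or human viruses could amplify some swine lineages poorly. The reports would then underrepresent those lineages, or show only one partner in a mixed infection. A single positive control would not reveal this, and retesting every tenth sample would repeat the bias.

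Other risks concern me less. Chilled transport, frozen aliquots and the Cq cutoff should provide adequate template, although the results will describe the stronger positives. Blanks and no-template controls address carryover, and gel purification removes most off-target products. Sanger sequencing will miss minor populations, but that is acceptable for routine typing, and substantial mixtures that co-amplify should show as overlapping traces. At roughly eight swabs a week, one batch of about sixteen fits each fortnightly report.

I would go ahead with the six steps in fortnightly batches, with two precautions. First, before ordering in bulk, I would check candidate primers against recent European swine sequences and confirm that they amplify and correctly assign known samples of each lineage diluted to about Cq 30. Second, I would report only the broad lineage detected, marking failed, mixed or ambiguous reads as unresolved. If that panel passes, I am fairly confident that the risk of misreporting at this level is low.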